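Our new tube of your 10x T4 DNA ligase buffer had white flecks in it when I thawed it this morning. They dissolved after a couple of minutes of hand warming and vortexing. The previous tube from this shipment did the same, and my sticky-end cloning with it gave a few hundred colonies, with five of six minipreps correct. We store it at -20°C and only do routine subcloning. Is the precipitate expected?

Yes, white flecks are common in freshly thawed 10x T4 DNA ligase buffer. They are usually DTT that has come out of solution in the cold, and the buffer works normally once they dissolve. A few hundred colonies with five of six correct shows that your previous tube performed well, so go ahead and use this one.

Keep warming and vortexing it until clear before pipetting, and continue storing it at -20°C. If a tube lasts you through many thaws, split it into 20 to 50 µl aliquots while fully dissolved to protect the ATP and DTT.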